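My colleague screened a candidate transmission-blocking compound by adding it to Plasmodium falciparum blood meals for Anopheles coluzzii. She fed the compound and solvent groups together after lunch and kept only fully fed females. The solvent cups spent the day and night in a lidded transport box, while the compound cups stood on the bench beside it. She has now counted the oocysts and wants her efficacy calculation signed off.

I would hold the sign-off, because the box kept only her controls dark. Darkness around the meal raises oocyst prevalence and intensity, so an inactive compound could appear to block. Simultaneous feeding and similar meals do not remove this effect, and these counts cannot separate it from the compound's. She should repeat with all cups dark for three hours beforehand, under foil while feeding, and boxed for about 18 hours afterwards, then restore the 12:12 cycle. The effect's size is uncertain outside one colony, so a borrowed correction factor will not do.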